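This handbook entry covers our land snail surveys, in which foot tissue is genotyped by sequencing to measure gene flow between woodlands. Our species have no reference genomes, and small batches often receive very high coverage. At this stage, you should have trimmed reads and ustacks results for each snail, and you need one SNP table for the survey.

Merge snails with a second ustacks run, because cstacks can drop most shared tags unannounced, particularly at high depth.

1. Pool all consensus sequences with snail identifiers, so that their origins remain traceable.
2. Run `ustacks -m 1`, since one record now equals one locus.
3. Retain clusters found in at least half the snails to limit missing data.
4. Before aligning reads, keep one tag per blastn group of at least 98% identity, because duplicate alleles make heterozygotes look homozygous.
5. Compare recovery with cstacks, as the supporting evidence comes only from plants.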